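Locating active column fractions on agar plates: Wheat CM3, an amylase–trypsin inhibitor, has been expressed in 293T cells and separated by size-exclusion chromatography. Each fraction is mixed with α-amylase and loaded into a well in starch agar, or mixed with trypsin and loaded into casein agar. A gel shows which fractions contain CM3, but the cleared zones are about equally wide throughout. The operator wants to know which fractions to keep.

Keep the CM3 fractions, because the enzymes may be the wrong targets. Human-cell CM3 can lack both namesake activities, as can Pichia-made 0.19, CM1 and CM3, so unchanged zones do not prove damage.

Rescreen against α-glucosidase, the best-supported target for 293T-derived CM3. Preincubate each fraction with enzyme, add p-nitrophenyl-α-D-glucopyranoside, and look for a slower rise at 405 nm than column buffer gives. Evidence for this activity is limited, so verify that inhibition increases with dose and is absent from mock-purified fractions. If nothing inhibits, try another α-glucosidase source.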